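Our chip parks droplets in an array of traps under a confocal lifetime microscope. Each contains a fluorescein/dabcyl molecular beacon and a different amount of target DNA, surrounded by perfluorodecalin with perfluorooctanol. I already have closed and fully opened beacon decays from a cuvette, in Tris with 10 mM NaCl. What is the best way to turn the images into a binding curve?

Remake your solutions with 150 mM NaCl before loading the traps. With this oil mixture, a hairpin in low salt can decay differently inside a droplet, so your present references could give false bound fractions. A salt series in a cuvette alone may reveal nothing.

Use 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 for beacon, target and diluent alike. Measure 1 µM closed beacon and fully annealed beacon in the cuvette and in several traps, then compare each lifetime and amplitude. Support for 150 mM is narrow, so let agreement on your own chip decide. If a mismatch remains, step up the salt in both formats. If that fails, or you need the affinity at low salt, test a better-passivating surfactant and repeat the comparison.

Once the formats agree, normalise each reference's amplitudes to sum to one and hold both fixed. Fit every droplet to F = (1−α)F_closed + αF_open, convolved with the instrument response, and plot the opened fraction α against target concentration.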